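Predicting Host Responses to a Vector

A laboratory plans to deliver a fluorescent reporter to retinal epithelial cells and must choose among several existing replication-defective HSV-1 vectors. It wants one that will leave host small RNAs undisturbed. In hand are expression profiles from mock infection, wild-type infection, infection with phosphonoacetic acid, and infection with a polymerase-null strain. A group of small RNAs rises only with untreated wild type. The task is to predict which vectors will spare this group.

Most people would label the group replication-dependent and approve every vector. However, both polymerase blocks reduce template numbers, and total viral RNA can fall by roughly an order of magnitude or more. A vector arrested earlier may make more RNA and provoke the response. The label must therefore be tested first.

1. Repeat the four conditions alongside an ICP4 mutant, which overproduces immediate-early transcripts without replicating. This is the essential addition. Include a mutant with no immediate-early expression to test entry alone, and single ICP0, ICP22 and ICP27 mutants to test those regulators.

2. Measure genome amplification, viral gene classes and the small RNAs throughout. Score any tRNA precursors separately, since stable mature pools mask changes.

3. Add spike-ins to equal amounts of total RNA before ribosomal depletion, checking that rRNA is constant. For every condition, calculate viral abundance as (viral reads ÷ spike-in reads) × 1,000,000. Scaling by library size is unreliable because host shutoff varies.

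4. Tabulate the processes each infection completes. A single nonreplicating inducer, confirmed by genome qPCR and a second response assay, disproves a strict requirement. If none induces, the result remains confounded unless some reach the viral RNA levels of inducing infections.

5. List transcripts more abundant in every inducer than in the polymerase-null infection. Compare existing deletion mutants with their parents. Nonsense mutants will not do, as they retain the RNA. If no candidate is needed and induction follows total viral RNA, adopt amount as the working hypothesis.

Under that hypothesis, favor the vector that transcribes least, and assay it directly at the intended dose. Evidence for an effect of amount is thin and correlational, and supplies no safe threshold. Redundant viral products or a route peculiar to one mutant are also possible, and replication may still contribute in ordinary infection.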